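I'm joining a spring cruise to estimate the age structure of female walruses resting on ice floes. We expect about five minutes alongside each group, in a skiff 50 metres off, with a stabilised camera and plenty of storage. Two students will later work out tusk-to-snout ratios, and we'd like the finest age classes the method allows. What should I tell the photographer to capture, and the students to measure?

Build both sets of instructions around the fact that the angle between camera and subject will keep changing. Think of a pencil turning in front of you: it shows its whole length only when it lies directly across your gaze, and looks stubbier at every other angle. One moment picked from that motion will usually fall somewhat short.

With heads swaying and the skiff drifting, each tusk is such a pencil. Since you are reading age from its length, females will tend to be scored too young, especially those that appear to be about 4 to 15, and occasionally by two classes. You would undercount the old animals.

Tell the photographer not to wait for one perfect profile, because even convincing profiles often conceal some tilt. Ask for continuous footage, ideally running from 40 seconds before the frame used to choose animals until 40 seconds after it. Tell the students to follow each animal through that footage and stop where the tusk is most nearly perpendicular to the line of sight. They should divide by snout width for front views and snout depth for side views, using the separate thresholds for each. If a group dives and leaves you with a single shot, fall back on 0–2, 3–5 and 6+ years, which are much less sensitive, and record that those ages are likely underestimates.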